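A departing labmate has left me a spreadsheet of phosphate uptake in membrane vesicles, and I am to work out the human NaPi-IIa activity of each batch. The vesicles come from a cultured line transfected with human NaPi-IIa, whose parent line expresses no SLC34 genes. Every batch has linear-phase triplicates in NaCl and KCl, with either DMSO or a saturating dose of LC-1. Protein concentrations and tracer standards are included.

Before I label anything, what could LC-1 be inhibiting in these tubes? It acts on NaPi-IIa, NaPi-IIb and NaPi-IIc alike. That causes trouble in vesicles from human kidney tissue, where the latter two would raise the apparent NaPi-IIa share by something like 20–40 points. For that material I would measure NaPi-IIa with BAY-767 and use a parallel LC-1 arm to sort out the rest.

My membranes come from cells whose only SLC34 transporter is the one we put in. There is no NaPi-IIb or NaPi-IIc to miscount, and the host's non-SLC34 uptake stays in both arms and cancels. The ordinary subtraction is right, and I have no reason to order another inhibitor.

I will average the triplicates and take NaCl minus KCl for each treatment, calling the DMSO result V and the LC-1 result P. NaPi-IIa activity is V − P, which I will convert to picomoles per milligram per second using the standards, protein amounts and incubation time. Beside it I will enter its share of sodium-dependent uptake, 100 × (V − P)/V.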